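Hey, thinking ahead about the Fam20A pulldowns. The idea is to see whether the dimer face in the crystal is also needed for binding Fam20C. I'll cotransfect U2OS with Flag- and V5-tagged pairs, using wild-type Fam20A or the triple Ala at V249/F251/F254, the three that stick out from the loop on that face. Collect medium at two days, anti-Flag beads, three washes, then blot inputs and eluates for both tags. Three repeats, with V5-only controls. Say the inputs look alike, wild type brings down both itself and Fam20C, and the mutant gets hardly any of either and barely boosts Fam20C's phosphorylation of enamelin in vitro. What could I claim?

You could claim that this face of Fam20A is needed both for self-association and for binding Fam20C, and that disrupting it largely removes stimulation of Fam20C's activity on enamelin.

I did wonder whether three alanines might just misfold the protein. But those side chains point outwards, and your inputs are medium, so the mutant has passed ER quality control and been secreted as well as wild type. That makes gross misfolding unlikely. The V5-only controls cover sticking to the beads, and the kinase result fits activation through binding. Describe V249/F251/F254 as a patch that's required collectively, since you're changing all three together.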